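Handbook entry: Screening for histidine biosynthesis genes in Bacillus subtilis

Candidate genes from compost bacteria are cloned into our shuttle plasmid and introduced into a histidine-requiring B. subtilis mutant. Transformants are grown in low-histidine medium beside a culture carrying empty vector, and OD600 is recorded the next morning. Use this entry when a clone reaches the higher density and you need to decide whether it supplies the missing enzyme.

1. Regrow both cultures beside plasmid-free and inactive-insert controls. An empty vector can provoke lysis through a resident prophage, and any insert that disrupts the responsible region then looks beneficial.
2. Read OD600 every six minutes and plot linearly, because regrowth conceals early dips by morning.
3. Spot diluted supernatants from any dip onto a sensitive lawn, since plaques reveal phage release.
4. If only the empty-vector culture falters, treat the hit as a probable artefact and retest against a healthy inactive-insert control.

This effect is known from one E. coli host–vector pair, so keep any empty vector that passes.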